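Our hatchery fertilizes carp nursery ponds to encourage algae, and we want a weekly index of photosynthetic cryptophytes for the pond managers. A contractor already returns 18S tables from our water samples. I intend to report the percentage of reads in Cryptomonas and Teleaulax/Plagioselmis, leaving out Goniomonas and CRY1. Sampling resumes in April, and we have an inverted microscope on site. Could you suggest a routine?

Excluding known heterotrophs is the usual approach, but it can leave many colorless cryptophytes whose reads seem to carry the names of photosynthetic genera. Your index could climb without any algal growth.

Preserve an aliquot of every DNA sample in Lugol's solution. Settle it, then count and size the cryptophytes that contain chloroplasts. Report their biovolume as your index: concentration times mean cell volume, summed across taxa.

The evidence is narrow and may not extend to ponds, so compare both series all season. Avoid a fixed conversion, because the pigmented share shifts.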